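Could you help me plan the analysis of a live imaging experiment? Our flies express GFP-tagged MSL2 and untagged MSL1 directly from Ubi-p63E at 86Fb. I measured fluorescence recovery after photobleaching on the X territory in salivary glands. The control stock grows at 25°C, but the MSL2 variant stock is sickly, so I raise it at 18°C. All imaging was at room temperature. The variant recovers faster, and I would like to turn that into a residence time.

Hold off on fitting until you have both stocks reared together. A common microscope temperature does not erase differences in protein accumulated during growth. Ubi-driven MSL1 and MSL2 can reach higher levels at 18°C, the reverse of what GAL4/UAS would suggest. A larger unbound pool can make recovery look faster even when the mutation leaves residence time unchanged.

1. Raise the control at 18°C beside the variant, with equal transgene copies, and repeat the bleaching. This is the decisive comparison. Add both at 25°C if the variant tolerates it.
2. Check abundance directly, because the evidence is narrow and may not carry over to your fusion. Blot glands of the imaged sex and stage for MSL2 and MSL1, including wild type and serial twofold dilutions.
3. Within each genotype, divide the loading-corrected signal at 18°C by its 25°C counterpart. Across separate rearings, a confidence interval for the log ratio above zero indicates more protein in the cold.
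4. Fit kinetics using the matched animals, and check that the difference persists between nuclei of similar prebleach brightness.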